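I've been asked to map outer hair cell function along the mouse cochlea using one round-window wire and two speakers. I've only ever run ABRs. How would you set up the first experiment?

I'd use two-tone suppression of the cochlear microphonic (CM), starting with one place in a young CBA/CaJ mouse. Plain CM mostly reflects cells near the wire, but the part removed by a second tone, the residual, reflects that suppressor's own place.

- Use your ABR anaesthesia, maintain 37°C, open the bulla and rest an insulated silver wire's bare tip in the dry round-window niche. Reference to neck muscle, and check ABR thresholds before and after surgery.
- Widen your ABR filters to about 0.1 to 50 kHz and sample near 200 kHz. Check the preamplifier, since many cannot pass these frequencies.
- Give each tone its own speaker and calibrate in the ear canal.
- Try a 16 kHz suppressor at 55 dB SPL with a 7.6 kHz probe at 30 to 40 dB. Raise them toward 75 and 50 dB only if needed, since loud suppressors may blur the map and hide damage.
- Interleave probe alone, suppressor alone and both, starting with 50 ms tones and a few hundred averages. Turn off alternating polarity, which cancels CM.
- Subtract the complex responses at the probe frequency, with and without suppression. Aim for a residual at least 6 dB above noise.

Keep the tones about an octave apart. A nearby suppressor acts at the probe's peak, where currents largely cancel, and can need roughly ten times the averaging. Compare both spacings in your pilot, since this comes from chinchillas and mice may differ.

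Clamp the sound tube to exclude electrical pickup, then move both tones at a fixed ratio in half-octave steps, with suppressors from 8 to 40 kHz. Plot against suppressor frequency. Run DPOAEs alongside as a fallback, and validate against a known lesion before calling it a map.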